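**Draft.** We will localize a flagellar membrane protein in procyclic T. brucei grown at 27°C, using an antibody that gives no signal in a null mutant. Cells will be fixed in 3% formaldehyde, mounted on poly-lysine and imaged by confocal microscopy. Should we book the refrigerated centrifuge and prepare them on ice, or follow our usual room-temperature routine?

**Comments.** Specificity would be most reviewers' first query, and the null mutant deals with it. The draft also involves cross-linking a surface before probing it, which can trap a target under its neighbours and make it look scarce. In bloodstream forms, warm fixation can eliminate staining in a way that Triton cannot reverse, probably by fastening the variant surface glycoprotein (VSG) coat over shorter proteins. Those cells should be chilled, washed and fixed at 0°C.

That barrier requires VSG, however, and procyclic forms have none. It gives you no reason to change your routine.

1. Wash the cells in PBS at room temperature.
2. Add an equal volume of 6% paraformaldehyde and leave for 10 minutes on the bench.
3. Wash twice and settle on poly-lysine.
4. Block for an hour in 5% BSA, then stain as usual.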